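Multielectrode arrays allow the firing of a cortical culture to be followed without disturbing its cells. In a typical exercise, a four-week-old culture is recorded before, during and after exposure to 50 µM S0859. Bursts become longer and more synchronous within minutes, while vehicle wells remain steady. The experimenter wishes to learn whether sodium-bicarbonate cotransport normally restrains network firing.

Stronger bursting cannot settle this question, because S0859 at this concentration can abolish postsynaptic GABA-A responses while leaving glutamatergic excitation intact. Neither vehicle nor washout separates the two actions. Evidence for the block is limited, so check it in sister cultures. Patch neurons in tetrodotoxin, with defined chloride and strongly buffered pH, and measure isoguvacine-evoked conductance across several voltages before and during treatment. If it falls, match the loss with gabazine and see whether bursting changes similarly. Credit the transporter only when a manipulation that preserves GABA-A conductance, such as a verified knockdown, reproduces the effect.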